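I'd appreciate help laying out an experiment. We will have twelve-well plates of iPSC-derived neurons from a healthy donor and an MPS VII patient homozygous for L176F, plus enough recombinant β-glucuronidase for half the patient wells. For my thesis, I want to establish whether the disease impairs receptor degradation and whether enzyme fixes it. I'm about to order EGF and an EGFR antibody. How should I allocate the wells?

Reserve wells for a second receptor, the coxsackievirus and adenovirus receptor (CAR), and order its antibody and its ligand, canine adenovirus type 2 fiber knob. Your patient neurons will lose EGFR normally, treated or not. Their enzyme deficiency does block CAR loss, and β-glucuronidase restores it to around the healthy drop of more than half.

For each of your three groups, allow fourteen wells per replicate. Eight cover EGFR at 0, 0.5, 4 and 24 hours, with and without EGF. Six cover CAR at 0, 0.5 and 2 hours, with and without knob. Don't economize by using progenitors, which lack the defect.

Incubate with ligand at 200 ng/mL and 4°C for 15 minutes, move to fresh 37°C medium, and harvest for blotting. This schedule comes from progenitors, so confirm clear loss in a healthy neuron plate and retime if necessary.

Keep spare wells for surface labeling and lysosomal inhibition, which distinguish an uptake problem from a digestion problem. Build the chapter around these two receptors, with CAR as the test of correction.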